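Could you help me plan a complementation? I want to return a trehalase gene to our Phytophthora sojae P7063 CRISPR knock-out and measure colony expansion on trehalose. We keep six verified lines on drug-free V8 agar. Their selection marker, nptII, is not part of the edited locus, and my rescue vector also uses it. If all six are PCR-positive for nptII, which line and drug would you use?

Choose by growth and transcript, because a genomic band doesn't rule out G418. Plate all six on 50 μg/ml beside wild type and a resistant control. Reject even faint growers, which give numerous false positives. Take a fully sensitive line with no nptII transcript by RT-PCR, using actin and resistant-line controls.

Such a recipient can be reselected in P7063, as established for an Avr1b-1 knock-out. To check yours, treat some of the same protoplasts without plasmid and confirm that they give nothing on G418. Go ahead with fresh nptII in that line, then verify genotype and trehalase expression.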